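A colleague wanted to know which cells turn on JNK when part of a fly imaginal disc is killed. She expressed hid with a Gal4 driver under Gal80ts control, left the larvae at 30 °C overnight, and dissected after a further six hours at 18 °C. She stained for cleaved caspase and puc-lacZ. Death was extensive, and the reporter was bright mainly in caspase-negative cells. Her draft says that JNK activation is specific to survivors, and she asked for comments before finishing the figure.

Images like these arise because the reporter is visible during only part of a cell's death. Caspases become active first, and puc-lacZ appears hours later. Far into apoptosis the reporter is depleted, probably by the death process itself. After a pulse of around 16 h plus recovery, dying cells can therefore be dark even though they activated JNK. Her conclusion needs a repeat with a shorter pulse, at the cost of some killing.

She should raise larvae at 18 °C, give them 6 h at 30 °C, return them to 18 °C for 6 h, and dissect 12 h after the first shift. In wing discs with ptc-Gal4, she can expect this to label both dying and surviving cells. The recovery is essential, because the reporter has barely risen when a short pulse ends.

Alongside these, she should stain discs fixed at the end of the pulse and identically shifted discs lacking hid. If caspase is active but the reporter matches the no-hid baseline, she should extend recovery first. If death remains extensive and only survivors are labeled, she should shorten the pulse again. With another driver, tissue or reporter, she should sample 0, 6, 12 and 24 h of recovery.

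She should also mark the driver domain with GFP, which persists through recovery, and score it separately from caspase. Some cells survive hid expression, so a labeled survivor inside the domain may be responding to its own Hid. It does not prove signaling from dying neighbors.

These timings rest on qualitative imaging and do not separate pulse length or cooling from total elapsed time, so her own staining should guide the final schedule. They may not suit phospho-JNK staining, and the signal loss is not expected when p35 blocks death. For now, the claim of specificity should come out of the draft.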